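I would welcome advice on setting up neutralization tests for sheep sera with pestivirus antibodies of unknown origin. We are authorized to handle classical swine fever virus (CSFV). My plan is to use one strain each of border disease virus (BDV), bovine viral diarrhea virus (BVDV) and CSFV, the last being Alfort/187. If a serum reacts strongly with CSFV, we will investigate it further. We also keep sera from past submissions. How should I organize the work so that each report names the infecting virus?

Change the first round, because your trigger for further testing would pass over an important infection. Sheep infected with the Italian ovine pestivirus, a relative of CSFV, typically have titers in the tens against genotype 1 strains such as Alfort/187, but in the thousands against genotype 2. Their BDV titers generally exceed the genotype 1 titers, so you would tend to report BDV and stop.

Start by testing every serum against a genotype 2 strain, either Diepholz or Catalonia01, together with your three viruses. Include the ovine pestivirus if you can get it. This choice matters more than anything that follows.

Next, dilute each serum to its endpoint and keep the two CSFV genotypes in separate columns. Suspect a CSFV-related infection wherever the titer against genotype 2 or the ovine virus is well above those against BDV and BVDV.

Send such results to the veterinary authority so that CSFV can be excluded. The enlarged panel cannot reliably tell the two viruses apart, since genotype 2 titers can equal or surpass those against the ovine virus itself. The ovine infection also gives positives in a CSFV E2 antibody ELISA on serum and a CSFV RT-qPCR on placentas and fetal tissues. If you have those tissues, an RT-qPCR specific for the ovine virus will identify it.

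Finally, retrieve several sera previously reported as BDV. Titrate them against genotype 2 CSFV and BDV at matched virus doses, beside a control serum from a sequence-confirmed BDV infection. If yours clearly favor genotype 2 and the control does not, that suggests mistyping.

The pattern is established for pregnant ewes roughly six weeks after experimental infection with one isolate, using subgenotype 2.3 strains, and may differ in older or mixed infections among your submissions. Put genotype 2 on the first day's plates, and hold every BDV report until you have read them.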